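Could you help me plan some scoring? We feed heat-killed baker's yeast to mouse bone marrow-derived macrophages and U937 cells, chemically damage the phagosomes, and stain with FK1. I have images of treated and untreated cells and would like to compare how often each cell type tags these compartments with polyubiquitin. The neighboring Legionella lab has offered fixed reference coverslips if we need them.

Take those coverslips and first compare wild-type with dotA infections in intact cells. Both hosts usually allow scoring, with roughly 55–80% of wild-type vacuoles positive. Bright cytosolic polyubiquitin can hide rings, but U937 findings are mixed and may not transfer to yeast, so inspect your own images too.

If the controls are distinct, count intact cells, thresholding on undamaged phagosomes. If cytosol obscures the positive control, gently break both cell types in cold, isotonic, detergent-free buffer with protease and deubiquitinase inhibitors. Remove nuclei, spin the supernatant onto coated coverslips, then fix, stain, and score membrane-enclosed yeast.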